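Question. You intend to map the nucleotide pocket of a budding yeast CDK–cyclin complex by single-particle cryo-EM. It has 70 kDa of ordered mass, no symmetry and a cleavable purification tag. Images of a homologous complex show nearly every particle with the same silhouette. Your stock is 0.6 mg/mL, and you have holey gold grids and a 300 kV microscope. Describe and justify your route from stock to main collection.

Model answer. The method builds a volume from projections, yet leaves the choice of projections to the specimen. The homologue's uniform silhouette suggests that this choice may be far from random.

Where a molecule meets a surface, it may settle on whichever side binds best. In thin films, the surface responsible is probably the air–water interface. Averaging more copies then improves the directions already sampled and does little for the rest.

The yeast complex has no symmetry to supply additional views. If it behaves like its homologue, pocket density will smear along the dominant direction, and the nucleotide could be misplaced. Tilting is a partial repair, since a single view tilted by 30° samples only half of Fourier space.

I would therefore try to correct orientation in the sample. For small CDK–cyclin complexes, a lysine-rich peptide can allow high resolution at low protein concentration, although the evidence is limited and success with this one needs checking. I would dilute to 0.4 mg/mL, add nucleotide and 200 µM of the established 21-residue additive on ice, and keep a control without peptide. After freezing both, I would screen at least 500 movies through to 3D refinement. The main collection would go ahead only if angular distributions and directional resolution showed broad coverage, with no streaks in the density.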